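When does a measurement describe the wrapping more than the contents? Consider a gene that seems to switch on late in a mouse embryo's jaw. Stain thin frozen slices instead of the whole embryo, and it appears earlier, possibly because the probe can now get to it.

Or consider a chemical that seems only to weaken a membrane protein's grip on its cargo. Its target lies inside the cell, and once detergent lets enough chemical in, binding stops altogether. In both cases, limited entry can pass for a fact of biology.

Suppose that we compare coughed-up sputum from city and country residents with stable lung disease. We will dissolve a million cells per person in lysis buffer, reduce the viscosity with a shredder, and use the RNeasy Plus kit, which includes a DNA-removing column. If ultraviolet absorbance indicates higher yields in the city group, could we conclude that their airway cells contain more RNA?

That inference trusts a treatment to have reached everything in a mixed sample. But barriers shield whatever lies behind them, and samples differ in how much is shielded.

The wrapping in sputum belongs to bacteria. They probably survive the buffer, and the column can capture only DNA that has been released. Whereas the embryo loses a signal, this sample gains one, because leftover DNA absorbs ultraviolet light just as RNA does. A group with more bacteria could seem to have richer human cells, so the conclusion would be unsafe.

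Dissolving the human cells is not enough, and repeated treatment with a DNA-digesting enzyme damages the RNA. Instead, vortex the sample in the kit's lysis buffer for five minutes with mixed 0.5 and 1.0 mm ceramic beads, spin briefly, and only then use the DNA-removing column. This can make bacterial DNA undetectable, which is checked by running a PCR for bacterial genes directly on the purified RNA. Bacterial RNA will remain, so compare the groups by assaying specific human transcripts in the bead-treated preparations.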